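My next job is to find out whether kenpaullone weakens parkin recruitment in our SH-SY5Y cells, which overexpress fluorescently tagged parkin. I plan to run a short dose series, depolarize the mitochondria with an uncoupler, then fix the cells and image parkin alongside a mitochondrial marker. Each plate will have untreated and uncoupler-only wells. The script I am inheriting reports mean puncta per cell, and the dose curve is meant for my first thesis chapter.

The script needs changing before I trust a curve from it. In these cells, mean count can miss partial inhibition by kenpaullone that punctum intensity and area both detect. My controls would give me no warning, since all three measures respond to depolarization. I could have a convincing positive control and still call an active compound inactive.

So I need two more numbers from every cell. Relative intensity is the mean fluorescence of its puncta divided by the mean fluorescence of the rest of its cytoplasm. Total area is the sum of its punctum areas. This line can collect parkin into just one or two big clusters, so I must check that the script's upper size limit keeps them.

A cell with no puncta gets an area of zero and no ratio, and I will report how common those cells are at each dose. I will also look through the mitochondrial images for changes in clustering.

The counts can stay in the spreadsheet, but I will build the thesis figure from relative intensity and total area.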